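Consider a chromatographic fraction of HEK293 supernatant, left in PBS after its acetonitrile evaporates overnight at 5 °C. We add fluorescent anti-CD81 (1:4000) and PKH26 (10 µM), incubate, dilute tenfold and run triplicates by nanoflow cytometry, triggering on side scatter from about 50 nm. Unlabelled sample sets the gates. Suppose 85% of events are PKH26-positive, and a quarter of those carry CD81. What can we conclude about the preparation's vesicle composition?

Let's imagine we report "85% vesicles, a quarter CD81-positive" and it proves wrong, despite clean gates and tight triplicates. What could the unlabelled sample have missed? It never saw the staining reagents, and we diluted those without removing them.

Could antibody be responsible? Free IgG is too small to trigger scatter, and at 1:4000 its aggregates are probably minor.

PKH26 is more troublesome, because in salt solutions it forms vesicle-sized particles that both scatter and fluoresce. At 10 µM we have 6 × 10¹⁵ molecules per mL. Allowing roughly 300,000 per 100 nm particle, aggregating just a tenth gives about 2 × 10⁹ particles per mL, comparable to many vesicle preparations. Tenfold dilution preserves their ratio to vesicles. Substantial contamination is therefore likely, inflating the 85% and depressing the CD81-positive share.

So we can't conclude that 85% of particles are vesicles, or that three quarters of vesicles lack CD81. About 21% of events are double-positive, which suggests CD81-bearing vesicles are present without establishing their proportion. We should run dye-only, antibody-only and combined blanks in matched buffer, compare absolute scatter counts before and after staining, and measure CD81 without PKH26.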